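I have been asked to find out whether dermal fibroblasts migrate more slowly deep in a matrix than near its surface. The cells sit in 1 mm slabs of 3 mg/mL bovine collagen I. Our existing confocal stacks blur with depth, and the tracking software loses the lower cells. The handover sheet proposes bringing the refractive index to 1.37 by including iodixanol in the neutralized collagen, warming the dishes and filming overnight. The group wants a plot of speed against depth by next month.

A migration speed only means something if the cells have a network to crawl through, and I expect this recipe to stay liquid. Collagen I sets by assembling into fibrils, and iodixanol inhibits that assembly. As little as 3% can prevent gelling at 37°C. From index ≈ 1.335 + 0.0016 × percent iodixanol, I need about 22% w/v, roughly seven times that. The collagen would regain its ability to gel if I dialyzed the iodixanol out, but my cells would have settled long before. I will change the order.

1. I will neutralize the collagen on ice at 1x salt, add the fibroblasts and cast thin slabs. Neither the mix nor the cell suspension will contain iodixanol.
2. I will give the dishes 30–60 minutes at 37°C, until the gels are cloudy and stay put when tipped.
3. Only then will I cover them with isotonic medium containing 22% iodixanol, adjusting it by refractometer and by the sharpness of the deepest cells.
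4. Water in the slab will dilute that medium, so I will replace it two or three times. Equilibration takes roughly thickness squared divided by diffusivity, or an estimated hour for 1 mm.
5. I will film in the same medium, since a plain bath would draw the iodixanol back out.

Whether finished fibrils tolerate the soak is not established, so I need a pilot. I will prepare three cell-free samples, leaving one untreated, soaking one after setting and premixing one. I will judge them by tilting or rheometry, because index matching makes even a sound gel look clearer. If the premix alone fails, iodixanol is the likely reason. The soaked gel must also last the whole night. Once it does, and I have seen fibroblasts survive and spread under those conditions, I can start collecting tracks.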